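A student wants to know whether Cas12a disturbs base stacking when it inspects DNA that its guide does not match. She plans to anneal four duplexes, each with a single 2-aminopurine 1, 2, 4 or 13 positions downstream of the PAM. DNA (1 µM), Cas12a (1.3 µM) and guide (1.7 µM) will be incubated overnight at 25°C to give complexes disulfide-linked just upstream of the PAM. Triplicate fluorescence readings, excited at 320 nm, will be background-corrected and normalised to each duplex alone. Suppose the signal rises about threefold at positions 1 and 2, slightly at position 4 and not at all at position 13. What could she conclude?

I'll follow the 2-aminopurine from the start. Once annealed, it is stacked and strongly quenched, by an amount that depends on its neighbours. Normalising each complex to its own duplex accounts for those different starting points. Next, the DNA meets a modest excess of protein, with guide in excess over that, so most linked DNA should be on guide-loaded enzyme. Any unlinked duplex stays in the tube at its original brightness, which would dilute a rise but couldn't create one.

Then comes the overnight wait. Could the probe end up in single strands or small fragments, which are much brighter? Cas12a is a nuclease, and releasing even a small fraction could matter. But its indiscriminate cutting requires extensive pairing between guide and target, which is absent here. I would also expect general degradation or melting to brighten position 13. A flat signal there, with a gradient towards the PAM, makes that explanation unlikely.

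Finally, I reach the light itself. Excitation at 320 nm largely avoids tryptophan, and any protein fluorescence or scatter left after correction should appear in all four samples, including position 13. Protein contact can change the probe's environment, but a threefold rise at two adjacent positions is most naturally explained by relief of stacking quenching. The tether sits on the other side of the PAM, so it is poorly placed to pry those bases apart itself.

I think she could conclude that PAM-bound Cas12a locally disturbs stacking at the first couple of downstream bases even without a matching guide, with the effect fading by position 4 and undetectable at 13. That is consistent with bending or transient base flipping during inspection. The threefold value is an average over tethered complexes, so it doesn't tell her what fraction of bases is flipped or how far they move.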